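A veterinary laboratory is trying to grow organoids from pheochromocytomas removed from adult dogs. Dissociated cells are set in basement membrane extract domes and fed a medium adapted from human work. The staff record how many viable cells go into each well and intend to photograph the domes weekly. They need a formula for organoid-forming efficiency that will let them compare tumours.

Start from where a plated cell can end up. It may stay embedded and grow, migrate out and grow on the plastic, or join a network that contracts inside the gel. In adult human cultures, migration can give outside organoids from about two weeks, and contraction gives a separate dense cluster at about four.

Let O be outside organoids, I be inside organoid-like structures, C be dense clusters, and N be viable cells plated. A dome photograph gives (I + C)/N, which loses O and wrongly includes C. The quantities needed are O/N and I/N, reported by culture day, with C listed separately.

Measuring O requires wall-to-wall 4× scans through the floor and dome depth, at plating and weekly. Mark the original rim, fix one size threshold, and exclude plated aggregates. Preserving O requires feeding from a clear spot, checking spent medium, and collecting medium and floor rinses before dissolving the dome.

The human evidence is thin, and dogs may differ. These scans will show whether O matters in canine cultures.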